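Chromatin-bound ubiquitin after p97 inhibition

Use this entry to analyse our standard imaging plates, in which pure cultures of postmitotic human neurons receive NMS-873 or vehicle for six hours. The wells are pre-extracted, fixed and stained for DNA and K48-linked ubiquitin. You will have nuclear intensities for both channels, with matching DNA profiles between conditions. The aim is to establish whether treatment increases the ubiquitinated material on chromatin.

A hasty result from dividing cultures would mistake matching DNA profiles for normal cycling. Hours of p97 inhibition can stall all phases together, so those cultures need EdU labelling before treatment to see whether cells advance. Our neurons are postmitotic. They have no cycle to stall and no S-phase cohort to follow, so the ordinary comparison is appropriate.

1. Segment nuclei on the DNA channel, so that ubiquitin brightness does not decide which cells are measured.
2. Exclude fragmented or pyknotic nuclei and record their numbers, because dying cells stain abnormally.
3. Subtract the background measured in wells without primary antibody, since it would distort the fold change.
4. Take the median integrated ubiquitin intensity for each well, which limits the influence of bright debris.
5. Compare treated and vehicle wells within each plate, because extraction and staining vary between runs.
6. Summarise across independent cultures, since nuclei sharing a well are not independent replicates. Report a reproducible rise as an accumulation of ubiquitinated material on chromatin.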